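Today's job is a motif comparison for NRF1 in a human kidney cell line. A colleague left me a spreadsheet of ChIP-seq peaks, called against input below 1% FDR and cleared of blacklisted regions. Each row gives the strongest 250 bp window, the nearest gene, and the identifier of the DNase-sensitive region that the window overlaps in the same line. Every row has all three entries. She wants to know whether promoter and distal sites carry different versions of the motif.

Most people would send the whole list straight to motif discovery, and here I can too. That goes wrong when a factor that binds open DNA has significant peaks in closed chromatin, since those often fail validation and mainly contaminate the distal group. I would normally remove them first. But every window in this sheet already overlaps a DNase-sensitive region from the same cells, so there is nothing to remove. I'll use all the rows, call those centered within 500 bp of a transcription start site promoters, and search the two groups separately.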